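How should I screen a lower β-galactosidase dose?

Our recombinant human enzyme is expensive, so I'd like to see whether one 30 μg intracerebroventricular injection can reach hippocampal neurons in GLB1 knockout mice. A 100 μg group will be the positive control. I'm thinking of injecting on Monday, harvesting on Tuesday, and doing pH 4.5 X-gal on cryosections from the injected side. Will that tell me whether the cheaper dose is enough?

On Tuesday, even your positive control is likely to look negative in neurons. Following 100 μg, X-gal marks the surroundings of vessel-like structures at 3 and 24 hours, and hippocampal neurons become visible at 48. Plan around Wednesday, and don't reject a dose because only vessels stain after a day.

Take the timing as approximate, because it was read from micrographs without measurement. It also may not carry over to 30 μg.

Before the full screen, harvest two or three knockouts per dose at 24 hours and the same number at 48. Put all sections through one staining batch, with a neuronal marker, wild-type controls and untreated knockout controls.

If only the wild-type tissue has any color, examine your cannula and enzyme stock. If a dose gives vessel staining alone on both days, try 72 to 96 hours, although that extension is unproven. Keep Tuesday only if neurons already stain then at both doses. Otherwise, compare the doses at one shared later time, using 48 hours if the pilot supports it.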